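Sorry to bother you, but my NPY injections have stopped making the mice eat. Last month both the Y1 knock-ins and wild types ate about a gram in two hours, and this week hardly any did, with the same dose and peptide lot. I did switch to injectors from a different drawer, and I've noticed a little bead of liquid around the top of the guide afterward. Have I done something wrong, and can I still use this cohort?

My best bet is that the new injectors don't match your guides, an easy mix-up, and the cohort is very likely still usable. The bead suggests the dose is coming back up the guide.

- The injectors may be too short or too thin. Seat an old and a new one in a spare guide and compare fit and projection, usually 0.5 to 1 mm beyond the tip. Go back to the originals if they differ.
- The tubing connection may leak. Dispense a dose onto Parafilm, check the volume and joint, and replace loose tubing.
- The guides may be partly blocked. Check that the dummies and injectors seat fully, without forcing them.

After two or three days' rest, retest with a fresh aliquot against vehicle, early in the light phase. Infuse at about 0.5 µL/min for ventricular injections and leave the injector in for another minute. If wild types eat about a gram again, carry on, recording and excluding the whole failed session as a technical fault.

If the new injectors were longer, they may have damaged the target, so check the mice for weight loss or unusual behavior. For persistent nonresponders with ventricular cannulas, test angiotensin II drinking if your protocol allows, and confirm placement with dye at the end.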